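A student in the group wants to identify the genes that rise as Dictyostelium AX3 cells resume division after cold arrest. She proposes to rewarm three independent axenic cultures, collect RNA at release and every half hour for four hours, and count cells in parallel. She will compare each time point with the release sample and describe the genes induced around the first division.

This design fits its question. Early samples become a concern when they are used as an M/S reference for cells that were never synchronized. Cytokinesis markers from log-phase axenic AX3 are enriched for genes peaking 5–7 h after release, so anyone labeling those cells should start with that later window. Here, however, resumption of division after the cold is itself the subject. Whatever the cells express during those hours, including any response to rewarming, belongs in the answer. Moving to the second division would miss the event she cares about.

Her four hours cover the first division, which comes within 2–3 h of release. She should fit the usual differential expression model with time as a factor and culture as a blocking term, contrast each sample with time zero, and control the false discovery rate. She can then order the induced genes by peak time, display them beside the counts, and describe them as genes that rise on release from cold arrest. The plan should proceed as written.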